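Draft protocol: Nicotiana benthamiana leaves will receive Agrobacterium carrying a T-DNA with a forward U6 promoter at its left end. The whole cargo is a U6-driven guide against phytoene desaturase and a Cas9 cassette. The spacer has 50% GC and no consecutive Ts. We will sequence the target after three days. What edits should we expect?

Comments: Premature polymerase III termination in the spacer is no concern, since it requires a run of Ts.

A promoter tried in just one position does recall a knock-in problem. When U6 is attached to a repair donor to promote recombination, it can help from the right end and do nothing from the left, for unknown reasons. That requires a donor, however, and your cargo has none. This U6 simply makes the guide, and the breaks will be repaired by end joining. Expect mostly small insertions and deletions, mixed with unedited sequence. Keep the construct as drawn.

1. Infiltrate young, expanded leaves.
2. Extract DNA from treated and untreated tissue on day three.
3. Amplify across the cut site, sequence, and calculate the fraction of reads with indels.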